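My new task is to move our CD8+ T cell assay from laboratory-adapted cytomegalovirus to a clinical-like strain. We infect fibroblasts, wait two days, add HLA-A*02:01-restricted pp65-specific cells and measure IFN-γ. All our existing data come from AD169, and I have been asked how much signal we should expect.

I should allow for none. AD169's unusually heavy pp65 load probably masks suppression by US11, so I cannot extrapolate. With T cells first added at 48 hours, TB40-BAC4 can give background despite IFN-γ pretreatment and despite lacking US2, US3 and US6. I will measure undiluted supernatants alongside uninfected, peptide-loaded and AD169 controls. Findings differ among laboratories, and engineered T cells in continuous co-culture can respond to clinical-like strains, so I will check timing, dose and effectors individually with one stock.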